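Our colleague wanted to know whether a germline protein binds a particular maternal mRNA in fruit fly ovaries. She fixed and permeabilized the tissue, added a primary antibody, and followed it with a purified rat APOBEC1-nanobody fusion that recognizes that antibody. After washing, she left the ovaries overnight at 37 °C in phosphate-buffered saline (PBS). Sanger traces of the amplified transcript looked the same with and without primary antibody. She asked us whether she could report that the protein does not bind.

She cannot conclude that yet, because the enzyme probably never had a chance to edit. PBS contains about 137 mM NaCl, and this purified fusion can fall below Sanger detection at 75 mM. Extra enzyme is unlikely to rescue it.

The inhibition is reversible, which makes PBS useful during targeting. She should bind the fusion, titrated around 1 µg/mL, and wash away the excess in PBS on ice to suppress premature editing. Next she should rinse twice in cold 20 mM Tris pH 7.5 with about 20 mM NaCl, 5 mM DTT and RNase inhibitor. The ovaries then stay in that buffer overnight at 37 °C, since room temperature can also silence the enzyme.

Background will be substantial. She should keep edit clusters shared by three replicates, subtract those in buffer-only controls, and confirm enrichment at known binding sites over the control lacking primary antibody.

Salt tolerance varies between reports from different labs, so she should first check her batch on a test RNA at 20, 50, 75 and 150 mM NaCl.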